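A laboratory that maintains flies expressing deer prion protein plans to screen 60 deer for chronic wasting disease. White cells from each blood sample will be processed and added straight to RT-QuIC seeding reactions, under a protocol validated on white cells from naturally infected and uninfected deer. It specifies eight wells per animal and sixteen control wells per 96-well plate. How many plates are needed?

Before counting wells, consider whether a signal established in one material is being expected from another, since replication cannot rescue an assay that misses its target. The known trap is the fly bioassay. Infected brain produces seeding in fly heads, whereas infected blood, for uncertain reasons, produces only faster climbing decline and earlier death. Blood tested in flies must be judged by those effects.

This sample never enters a fly, however, and the protocol was validated on the very material to be tested. Direct amplification from donor blood can work, so the ordinary calculation applies. Each plate has 80 wells left after controls, enough for ten animals. The laboratory should schedule six plates, code the samples, and score them by the protocol's established threshold.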